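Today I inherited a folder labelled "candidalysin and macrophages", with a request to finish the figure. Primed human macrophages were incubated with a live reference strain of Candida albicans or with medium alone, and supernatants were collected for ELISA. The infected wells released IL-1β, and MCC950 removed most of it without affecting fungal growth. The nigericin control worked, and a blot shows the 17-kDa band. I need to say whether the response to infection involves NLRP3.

The usual approach is to take MCC950 sensitivity as evidence for NLRP3, and its weakness is that it cannot tell me what triggered the pathway. That matters when synthetic candidalysin is reconstituted in water. Much of it can remain as microparticles, which lower its apparent potency and may activate NLRP3 when engulfed. In that case I would dissolve fresh powder in neat DMSO, test around 1 µM and below, and look for particles before assigning a mechanism.

Here, though, the stimulus was a live fungus. Nobody reconstituted any powder, and whatever candidalysin was present was secreted in the well. There is no stock to remake, and the concern does not exclude NLRP3 activation during infection.

I will plot the data as usual and write that IL-1β release during infection is largely NLRP3-dependent, as judged by inhibition. I will not attribute it specifically to candidalysin, since this design does not isolate it. If we add synthetic peptide later, I will compare solvents myself, because laboratories have had mixed results on that point.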